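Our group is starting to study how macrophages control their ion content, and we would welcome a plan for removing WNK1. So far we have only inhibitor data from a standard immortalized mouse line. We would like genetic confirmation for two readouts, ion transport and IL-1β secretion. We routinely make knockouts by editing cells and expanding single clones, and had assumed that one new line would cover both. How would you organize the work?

Use a separate route for each readout. IL-1β secretion needs the inflammasome, yet an intact inflammasome appears to select against Wnk1 nulls during cloning. They lose chloride and potassium more readily, activate NLRP3 and probably die, leaving you wild-type cells and heterozygotes.

For transport, begin with a line deficient in NLRP3, ASC or caspase-1. Introduce Cas9-GFP and Wnk1 exon 1 guides, sort, and screen 30–40 single clones. Budget for around 20% nulls. Validate them by sequencing and immunoblot, and take your controls from the same parent.

For secretion, avoid cloning. Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2 and grow all the cells you need before deletion. Apply 4-hydroxytamoxifen for 48 hours, choosing the dose by loss of the WNK1 band. Assay promptly, with treated control cells alongside. Primary macrophages from homozygous floxed LysM-Cre mice are another option.

Support for the cloning barrier is still modest, and it may be peculiar to immortalized cells or long culture. Let your first screen set the size of later ones.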